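To make more of an oily product, engineers anchor pathway enzymes on yeast fat droplets. Several anchored together can deliver less than the best alone, probably because surface runs short, so each is screened singly first.

In frog oocytes, the channel subunit mouse β3a works well until equal RNA for human β2 is added, when its effect nearly vanishes. The basis of β2's advantage is unknown. Both mixtures conceal what a component can do.

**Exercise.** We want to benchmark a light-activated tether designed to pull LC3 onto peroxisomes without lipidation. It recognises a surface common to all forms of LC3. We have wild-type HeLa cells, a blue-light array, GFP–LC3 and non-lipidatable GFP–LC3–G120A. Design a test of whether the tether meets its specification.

**Solution.** A fixed number of attachment points serves several takers, so any that is disfavoured may seem unable to attach. Tethers correspond to droplet surface, G120A to β3a, and endogenous lipidated LC3 possibly to β2. A working tool might be rejected.

Some stimuli recruit G120A in ATG5 knockouts while leaving it diffuse in wild-type cells, perhaps through competition. Check for this here by testing both reporters where lipidation is impossible. Verify that ATG5 knockouts lack LC3-II after chloroquine, then express the tether with each reporter in knockout and parental cells. Count peroxisomal puncta after illumination, subtracting each combination's dark baseline. Pass the tether if light recruits both reporters in knockouts, regardless of G120A's behaviour in the parent.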